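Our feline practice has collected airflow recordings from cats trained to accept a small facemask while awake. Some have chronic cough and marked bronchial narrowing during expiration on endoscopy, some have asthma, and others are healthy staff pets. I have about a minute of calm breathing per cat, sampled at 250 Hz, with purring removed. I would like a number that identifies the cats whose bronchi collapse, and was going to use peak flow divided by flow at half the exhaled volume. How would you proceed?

Measure how long each cat spends exhaling slowly, using plots against time. In dogs, severe collapse can cause a brief rush of air followed by a prolonged dribble. Half the volume has already left during the rush, so your proposed ratio can stay normal. Whether cats do the same is uncertain, but your files let you check.

Take five to ten consistent breaths per cat and check the sensor's zero carefully, because feline flows are small. Count expiration as continuing until inspiration is sustained, ignoring flickers across zero. Find where flow sinks below 25% of its peak, and divide the time left by the whole expiratory duration.

Also graph the air yet to be exhaled against time. Express the area beneath it as a percentage of tidal volume multiplied by expiratory duration. Values well under 50% indicate early emptying.

Make sure that neither a loose mask nor a rest between breaths explains the tail. Compare each cat's medians with blinded endoscopy grades, particularly in the asthmatic cats, and do not assume that canine cutoffs transfer.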